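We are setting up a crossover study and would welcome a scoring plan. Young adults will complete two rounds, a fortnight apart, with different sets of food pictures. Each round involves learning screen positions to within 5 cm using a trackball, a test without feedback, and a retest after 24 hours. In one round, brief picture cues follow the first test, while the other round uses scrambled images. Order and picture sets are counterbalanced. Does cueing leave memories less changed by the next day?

Build the analysis around how far each picture moves between a person's two tests. With this sort of training and delay, about three quarters of retest placements are closer to the participant's earlier response than to the taught position. Distance from the taught position can miss how firmly that response is held. Taking away baseline error does not help, because a picture that starts 24 mm off and moves 7 mm sideways finishes 25 mm off, an apparent change of 1 mm. A crossover controls for differences between people, but leaves this scoring problem intact.

1. Declare the primary outcome now. Since you are asking about change, it should be drift, the distance between the first-test and retest placements.
2. Keep the taught positions out of sight after the first test, including during cueing. Otherwise, drift would penalize people for correcting themselves.
3. Apply one rule for excluding wild first-test guesses in both rounds. Movement away from a random guess says little about memory.
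4. Match the cued and control pictures on first-test error, so that the rounds are compared from similar starting points.
5. For every retained picture, calculate drift as √((retest x − first x)² + (retest y − first y)²).
6. Calculate error as √((retest x − taught x)² + (retest y − taught y)²).
7. Average each score by person and round. Compare cued with control rounds within participants, allowing for round order.

The two outcomes need not agree, as brief waking visual cues can lower drift without a detectable fall in error. Whether the repeated offsets come from training or from learning one's own test response remains untested, so avoid claiming that the original learning was preserved.

If drift is reliably smaller in the cued round, conclude that cueing stabilized participants' answers. Report error alongside it, and base any claim about accuracy on that score.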